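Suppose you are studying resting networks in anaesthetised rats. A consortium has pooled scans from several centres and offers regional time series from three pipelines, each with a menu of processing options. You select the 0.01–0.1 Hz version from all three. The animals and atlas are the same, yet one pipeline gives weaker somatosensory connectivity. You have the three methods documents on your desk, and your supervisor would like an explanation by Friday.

Most of you would start by comparing those documents. But a menu option can be listed without ever having run. In the human ABIDE release, NIAK's "filtered" series duplicate its unfiltered ones, while the other pipelines did filter. If that happened to your rats, you could blame motion regression for the effects of a missing filter.

So first, and most importantly, fetch both variants from every pipeline. For each rat, subtract one from the other and take the largest absolute value. If you get zero, the option changed nothing.

Second, ask whether those twins are both filtered or both unfiltered. Plot every pipeline's spectra, using each centre's repetition time, and look for a steep loss above 0.1 Hz. Why the upper edge? Because drift removal also eats away the lower one.

Third, put everything on equal terms. Take the unfiltered series, and either use them as they are or pass them all through one filter yourself.

Fourth, take z = arctanh(r) and find each rat's pipeline gap in each network, before and after matching. The change estimates what the mismatch contributed. With a larger collection, model each edge using pipeline, filter, atlas and their interactions, with random intercepts for centre and rat within centre. Refit without any suspect pipeline, since duplicates dilute the filter effect and manufacture an interaction.

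Fifth, keeping one atlas, subtract mean between-network correlation from mean within-network correlation. If almost nothing remains, check region order and alignment.

How much might filtering explain? Limited human evidence suggests a few hundredths in z, so measure it in your rats and don't count on it closing a large gap. On Friday, lead with any verified mismatch and its contribution. Motion regression, scrubbing, slice timing, smoothing and registration stay untested until you vary each one. If the spectra matched all along, go straight to those tests.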